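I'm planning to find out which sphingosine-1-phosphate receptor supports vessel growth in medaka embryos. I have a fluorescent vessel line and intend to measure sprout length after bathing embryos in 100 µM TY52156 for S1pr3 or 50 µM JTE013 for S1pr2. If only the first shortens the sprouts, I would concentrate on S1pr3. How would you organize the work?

That result alone would neither implicate S1pr3 nor clear S1pr2. In zebrafish embryos overexpressing S1pr1, S1pr2, S1pr3a or S1pr5a, 100 µM TY52156 rescues only the S1pr1 phenotype. More limited evidence shows that 50 µM JTE013 can miss S1pr2. The cause is unresolved, and for medaka this is a risk to test. Neither the mammalian labels nor the zebrafish profiles can be assumed.

1. Obtain verified knockouts for your candidates, including s1pr1, and check for paralogues. This matters most, so allow days to weeks for editing and verification in embryos.
2. Expose controls and knockouts to vehicle and 1, 10, 50 and 100 µM of each compound. Measure sprouts at matched stages.
3. Where a drug reproduces a knockout's defect and does nothing further in that knockout, use its lowest effective concentration.
4. Where only the knockout affects sprouts, try a new stock or inject the drug, and then try another compound.
5. Where the drug has additional effects, consider other targets or incomplete editing. In that case, or if neither drug nor knockout does anything, profile the drug by overexpression rescue.

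For that profile, clone each receptor and inject its mRNA separately at the one-cell stage. The zebrafish recipe uses 2 nL, at 75 or 150 ng/µL for s1pr1, 10 ng/µL for s1pr2, and 150 ng/µL for s1pr3a or s1pr5a. Dechorionated embryos then sit in drug or vehicle in E3 from 5.5 to 24 hours post fertilization. You will need to adapt the amounts and timing, since medaka develop more slowly. Score rescue for every receptor, including those the drug supposedly spares, bearing in mind that rescue does not demonstrate binding.

Start with the knockouts and dose series, and commit to S1pr3 only if they support it.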